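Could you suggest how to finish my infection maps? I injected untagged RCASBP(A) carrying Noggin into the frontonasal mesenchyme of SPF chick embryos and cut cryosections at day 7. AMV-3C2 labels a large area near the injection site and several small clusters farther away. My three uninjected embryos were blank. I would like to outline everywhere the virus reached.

Draw your outlines from subgroup A envelope staining. AMV-3C2 also detects endogenous Gag, which is common in SPF embryos and forms clusters resembling infected clones. It varies between flockmates, so three blank embryos cannot vouch for the injected ones. The endogenous loci belong to subgroup E, which makes envelope the distinguishing marker. Stain neighboring sections with subgroup A-specific gp85 antiserum, or hybridize a probe against the subgroup-specific regions of gp85. The antiserum has little published support, so first confirm that it labels infected tissue and leaves uninjected Gag-positive tissue blank.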